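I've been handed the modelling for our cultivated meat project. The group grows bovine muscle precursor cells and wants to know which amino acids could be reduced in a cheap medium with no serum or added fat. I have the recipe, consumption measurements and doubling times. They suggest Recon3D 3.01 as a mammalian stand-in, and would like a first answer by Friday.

Where will the membranes come from? With no fat supplied, the model has to build them, yet its phospholipids use Rtotal, Rtotal2 and Rtotal3, which its own fatty acids never reach. Once I close sinks and demands, every recipe will score zero, and I could waste days blaming amino acids. If I leave the triglyceride sink open, free carbon and energy will flatter the cheapest recipe.

So I'll keep them closed and fix the network first. I need cytosolic stearoyl-CoA + oleoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, then two reversible steps joining that product to Rtotal2-CoA and Rtotal3-CoA. Equal parts is a guess, so I'll ask for a bovine fatty acid profile and keep CoA balanced.

Cattle can't make linoleate either, so the isomer matters. I'll probe each donor with a temporary demand, then check phospholipids and biomass. With all uptake off, I must get no ATP or carbon.

After that I can trim amino acids. I know of no validation in bovine cells, so I'll distrust the lipid fluxes and have promising recipes tested in flasks.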